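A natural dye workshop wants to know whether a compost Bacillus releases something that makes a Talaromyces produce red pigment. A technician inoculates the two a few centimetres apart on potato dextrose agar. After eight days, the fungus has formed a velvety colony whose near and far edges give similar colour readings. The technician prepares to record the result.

1. What would a quick verdict of "no inducer" overlook? Dense growth can conceal a response, possibly by lowering the dose per cell. Standard minimal agar carries the same risk.

2. How should the technician rebuild the plate? Each organism should get a separate 15 mm nutrient plug, set into agar without added carbon or nitrogen. The technician then compares the sparse near and far margins before contact.

3. Will this suit Talaromyces? That is uncertain, since support comes from one different pairing. Grown alone this way, it must spread without reddening.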